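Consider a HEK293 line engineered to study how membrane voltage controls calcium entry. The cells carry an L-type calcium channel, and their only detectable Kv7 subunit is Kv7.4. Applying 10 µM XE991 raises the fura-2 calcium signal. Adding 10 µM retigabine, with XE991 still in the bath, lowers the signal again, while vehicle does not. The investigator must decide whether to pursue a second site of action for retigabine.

An opener can enlarge whatever current a blocker leaves behind. In Kv7.5-containing channels, 10 µM XE991 leaves about half, which retigabine can raise above baseline. This line, however, expresses Kv7.4, which loses over four-fifths of its current and barely recovers with retigabine. The usual inference therefore holds, and a second target is worth pursuing. Begin by recording L-type current with and without retigabine. Because findings on these drugs differ between laboratories, confirm by voltage clamp that Kv7 current stays nearly abolished with both present.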